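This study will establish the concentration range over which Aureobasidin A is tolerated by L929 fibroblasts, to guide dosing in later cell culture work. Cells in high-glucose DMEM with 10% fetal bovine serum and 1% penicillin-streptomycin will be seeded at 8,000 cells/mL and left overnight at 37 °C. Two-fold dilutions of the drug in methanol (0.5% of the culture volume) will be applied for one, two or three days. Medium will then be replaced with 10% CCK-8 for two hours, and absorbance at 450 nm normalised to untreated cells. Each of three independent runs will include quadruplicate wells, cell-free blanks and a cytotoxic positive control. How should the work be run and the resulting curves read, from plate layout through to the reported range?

Imagine we report the wrong range although the blanks and positive control behaved. What could they have missed? One candidate is methanol, which treated wells receive and untreated wells lack. At 0.5% it is roughly 120 mM, but fibroblasts metabolise it poorly, some evaporates, and this level is usually tolerated. It would need to cost perhaps 10–20% of the signal to shift our limit much, which is unlikely. With solvent held constant, it would also show as a depressed plateau at the lowest doses.

Next, we could have delivered less drug than intended. Aureobasidin A is hydrophobic, so precipitation could make high doses look harmless. Serum helps keep it dispersed, making this mainly a concern at the top of the series, where we can look for precipitate.

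Finally, 8,000 cells/mL gives only 800 cells per 100 µL well. That leaves room for three days of growth, but the first day's signal will be modest. It should be usable if it stands well clear of the scatter in the blanks.

We can therefore run the study essentially as planned. We use one plate per exposure time, fill the perimeter with buffer, and distribute quadruplicate doses, untreated cells, blanks and positive controls across the inner wells, adding a 0.5% methanol set as a cheap confirmation. We prepare 200-fold stocks in methanol and mix them into complete medium just before dosing. After CCK-8, we subtract blanks and normalise to that day's untreated cells, switching to the methanol wells if they differ. We fit each run and day separately, quoting an IC50 only if the curve crosses 50%. The tolerated range extends to the highest soluble concentration at and below which the signal stays above a preset threshold, say 90%. We report it for each duration, as preserved growth and metabolic activity in 10% serum.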